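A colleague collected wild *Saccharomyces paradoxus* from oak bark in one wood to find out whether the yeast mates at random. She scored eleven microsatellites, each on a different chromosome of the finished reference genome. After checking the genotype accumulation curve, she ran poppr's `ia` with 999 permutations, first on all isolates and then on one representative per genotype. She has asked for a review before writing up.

The analysis is appropriate as it stands. The index r̄d can mislead when two markers are nested, overlapping or close neighbours. Such markers travel together even in a randomly mating population, whereas the permutations separate them, so the test finds association that says nothing about reproduction. A panel like that needs reducing to one marker per group before clone correction.

Her eleven markers sit on eleven chromosomes. They cannot overlap, and they assort independently at meiosis, so she should keep them all. Removing any would only discard information.

She can go ahead and report r̄d and its permutation P value for both runs, with the clone-corrected run as the primary result. Association confined to the full sample would point to repeated genotypes as its source. Association that survives correction would indicate a departure from random mating, which could reflect clonal propagation, inbreeding or a mixture of lineages. In that event, she should test within lineages where numbers allow, as she would in any such survey.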